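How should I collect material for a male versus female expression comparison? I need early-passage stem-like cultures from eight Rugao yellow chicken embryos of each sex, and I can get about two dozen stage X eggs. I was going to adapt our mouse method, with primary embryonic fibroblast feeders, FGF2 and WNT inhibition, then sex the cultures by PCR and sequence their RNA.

Switch to STO feeders first. Primary fibroblasts would leave you only two or three cultures, even with two WNT inhibitors, whereas STO should give you one from almost every embryo.

Seed each area pellucida separately on inactivated STO, in avian knockout serum replacement medium with 4 ng/mL FGF2, 2.5 µM XAV-939 and 2 µM IWR-1. Trust your own feeders only after they match successful STO wells side by side on spare embryos. Differentiation begins after about six passages, so sex the cultures promptly and harvest them all at the same early passage.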